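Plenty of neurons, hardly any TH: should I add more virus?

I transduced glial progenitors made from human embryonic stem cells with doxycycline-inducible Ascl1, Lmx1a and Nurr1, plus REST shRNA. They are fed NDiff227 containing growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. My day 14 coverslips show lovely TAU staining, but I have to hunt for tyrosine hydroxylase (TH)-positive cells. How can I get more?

Try a different medium first. Yours is also used for fibroblasts, and although it lets glial progenitors become neurons, few turn on TH. Moving to B27/Neurobasal without the cocktail can raise TH efficiency roughly tenfold.

Start 2 µg/mL doxycycline in glial medium the day after transduction and never withdraw it. On day 3, change to Neurobasal with B27, 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Leave out CHIR99021, SB431542, LDN193189, Noggin and valproate. CHIR99021 is the most important omission, since even an early pulse costs TH cells. Replace the base too, because NDiff227 itself performs poorly here.

The evidence comes from one laboratory with few replicates, so run your old medium alongside in independent batches. At day 14, count TH-positive cells per well and as a share of TAU-positive neurons. TAU alone can look equally good in both media. Stain for Ki67 and GFAP as well, because more unconverted glia will keep dividing. If you also convert adult fibroblasts, keep CHIR99021 and the SMAD inhibitors for those.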